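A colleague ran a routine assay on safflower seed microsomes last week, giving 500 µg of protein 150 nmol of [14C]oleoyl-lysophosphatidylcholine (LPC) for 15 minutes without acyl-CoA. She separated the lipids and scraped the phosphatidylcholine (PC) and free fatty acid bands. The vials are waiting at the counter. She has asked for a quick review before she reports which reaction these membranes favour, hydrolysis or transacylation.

Most of us would simply see which vial holds more label, but here the answer could reflect the dose. Safflower microsomes contain around 14 nmol LPC per mg, so her tubes began with about 7 nmol and received some twenty times that. A large excess can favour free fatty acid even in membranes that otherwise mainly transacylate. No calculation afterwards can undo this.

She should quantify her batch's LPC by TLC and gas chromatography, then repeat the assay with the addition, A, no greater than the native amount per tube, E. The high-dose shift rests on slight evidence, so tubes spanning 0.5 to 5 times E are worth including.

She also needs the diacylglycerol band. It probably derives from newly made PC, and omitting it can lose about a third of the transacylation label with this substrate. The share to report is PC plus diacylglycerol counts, divided by the total in those two bands and fatty acid. Any figure in nanomoles requires scaling the stock specific activity by A/(A + E), since unlabelled LPC reacts too.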